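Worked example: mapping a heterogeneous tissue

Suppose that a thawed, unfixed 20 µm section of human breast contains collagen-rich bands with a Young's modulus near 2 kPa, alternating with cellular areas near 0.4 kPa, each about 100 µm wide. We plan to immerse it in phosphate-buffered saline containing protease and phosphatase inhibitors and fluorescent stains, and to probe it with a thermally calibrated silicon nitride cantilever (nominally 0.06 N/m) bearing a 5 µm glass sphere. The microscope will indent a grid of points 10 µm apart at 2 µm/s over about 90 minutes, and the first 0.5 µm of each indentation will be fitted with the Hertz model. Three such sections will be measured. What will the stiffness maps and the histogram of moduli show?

The same sphere touches unfixed tissue hundreds of times or more, so it may collect protein and debris. A protein film, however, is only nanometres thick, against a 2.5 µm radius and a 500 nm indentation, and it barely changes the spring constant. Since the fitted modulus varies inversely with the square root of the radius, even a 10% increase in radius would shift it by only about 5%. The scan also crosses both tissue types repeatedly, so gradual fouling could neither create nor hide a fivefold alternation.

The measurement is otherwise well scaled. The contact is roughly 2 µm across, the indentation is only 2.5% of the section's thickness, and forces of about 0.4–2 nN give readily measured deflections of about 7–33 nm.

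All three maps will therefore show alternating stiff and soft bands, each about ten points wide, with the stiff bands following the collagen. The histogram will have two peaks, near 0.4 and 2 kPa, broadened by local variation, with a few intermediate values from the boundaries.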